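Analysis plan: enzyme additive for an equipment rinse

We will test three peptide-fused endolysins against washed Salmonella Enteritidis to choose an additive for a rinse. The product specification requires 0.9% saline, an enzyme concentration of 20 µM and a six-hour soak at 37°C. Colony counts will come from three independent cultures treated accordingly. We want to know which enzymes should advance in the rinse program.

A negative result in one medium can mislead when the question is whether an enzyme has any activity. One peptide-fused endolysin is known to leave an Enteritidis strain unharmed in dilute Tris at pH 7.4 while killing it in HEPES or more alkaline Tris. Our product, however, must work in saline. Activity in another buffer would not qualify an enzyme, so we will test only the specified formulation.

Each culture will be adjusted to about a million CFU/mL in saline and divided among the three enzymes and controls receiving equal volumes of enzyme-free storage buffer. We will plate at the start and after six hours at 37°C.

For each culture, log reduction will be log10 control CFU/mL minus log10 treated CFU/mL. Runs in which controls die will be repeated. Negative findings will be reported with the medium, dose, temperature and contact time.

Enzymes that reproducibly meet the product's killing requirement will advance. Those that fail alongside healthy controls will be rejected for this rinse.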